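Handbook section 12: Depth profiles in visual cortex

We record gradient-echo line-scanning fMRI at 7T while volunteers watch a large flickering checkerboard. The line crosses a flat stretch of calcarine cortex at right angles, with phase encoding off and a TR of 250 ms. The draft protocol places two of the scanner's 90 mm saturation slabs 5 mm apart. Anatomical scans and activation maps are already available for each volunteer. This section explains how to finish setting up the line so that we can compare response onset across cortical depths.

The line may be several times wider than the displayed 5 mm. A slab's transition width scales roughly with its thickness divided by the pulse's time-bandwidth product, so thick slabs leave signal well inside their drawn edges. Without phase encoding, all of it enters the depth profile.

1. Turn phase encoding on, keep functional timing, and acquire an unsaturated reference. This lets you measure what saturation costs.
2. Image with the gap at 5 or 6 mm. For thickness T and signed gap G, centre the slabs at ±(T + G)/2. Start positive because some systems give about 7–9 mm at +4 mm, while others need overlap, for reasons not yet established.
3. Step G down, continuing below zero only while enough centre signal remains. At −4 mm, our centres sit at ±43 mm. Narrowing saturates the line itself, and even a small positive gap can cost over a third of its signal.
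4. At each setting, average about ten cross-line profiles. Record full width at half maximum (FWHM), centre signal relative to the reference, and leakage, which is outside signal divided by total signal. Calculate leakage against both the FWHM and the intended width, since the former flatters broad lines.
5. Fix the narrowest setting with adequate temporal SNR, and report its measured width. Expect about 6–9 mm, which is acceptable if the cortex stays flat and active across it.
6. If you need about 4 mm, have four custom SLR bands programmed, because standard slabs would sacrifice too much signal. Two sharp 15 mm bands, 3 mm apart, define the line. Two 120 mm bands suppress the rest, with their soft edges kept away from it.
7. In every session, inspect a saturated, phase-encoded image for width, centring and residual fat, because the line data cannot show where across the line their signal arose.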